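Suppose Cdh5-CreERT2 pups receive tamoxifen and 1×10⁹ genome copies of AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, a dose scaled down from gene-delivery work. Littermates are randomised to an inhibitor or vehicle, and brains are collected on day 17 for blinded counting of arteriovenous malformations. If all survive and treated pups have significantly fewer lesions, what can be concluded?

Model answer. The dose comes from another application, and such numbers can carry unsuitable assumptions with them. Delivery doses aim at many cells, so they overshoot when rare events are wanted. Here, 1×10⁹ copies produces nearly sixty lesions and shortens survival, whereas a sparse adult model needs about 3×10⁷.

However, this experiment ends twelve days after injection. It requires neither adult survival nor solitary lesions, and plentiful lesions make a reduction easier to detect. For abundant lesions within two weeks, 1×10⁹ is the appropriate dose. Keep it, compare the groups with pups as replicates, and conclude that the inhibitor reduces early lesion burden in this model.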